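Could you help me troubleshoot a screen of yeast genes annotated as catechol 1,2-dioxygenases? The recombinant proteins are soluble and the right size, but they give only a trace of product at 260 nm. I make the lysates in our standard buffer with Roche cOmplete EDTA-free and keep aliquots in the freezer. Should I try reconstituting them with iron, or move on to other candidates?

Do neither until you have retested without the protease inhibitor. It can almost abolish this activity, and freezing can too, so your aliquots cannot settle the question. Grow new cells, divide each pellet, and include cocktail in only one portion. Lyse cold and measure immediately, subtracting the empty-vector rate. Because sensitivity is established for just one yeast enzyme, confirm it by returning cocktail to some clean lysate at your usual strength and contact time. Recovery followed by renewed inhibition means the gene is functional. Save iron for candidates that stay inactive.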